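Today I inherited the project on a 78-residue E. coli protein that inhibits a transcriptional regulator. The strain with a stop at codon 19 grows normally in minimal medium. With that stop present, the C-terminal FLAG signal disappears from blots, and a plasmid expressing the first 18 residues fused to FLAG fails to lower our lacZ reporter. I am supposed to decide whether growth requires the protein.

I haven't yet tested what the mutant actually makes. Its bare 18-residue peptide would escape the blot and might inhibit fully, even though adding FLAG leaves it inactive. I don't know how often that happens, so I'll check. I'll assay untagged wild type, the untagged mutant, empty vector and a null with a codon 2 stop and no downstream starts. From normalized signals, I'll calculate (null − mutant)/(null − wild type). Near zero supports lost inhibition, while near or above one means retention. Only the null's growth can establish dispensability.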